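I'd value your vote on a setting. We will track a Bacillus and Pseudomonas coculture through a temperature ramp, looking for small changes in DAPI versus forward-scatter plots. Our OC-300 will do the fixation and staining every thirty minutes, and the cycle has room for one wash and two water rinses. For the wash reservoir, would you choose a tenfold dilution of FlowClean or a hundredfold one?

With the number of rinses fixed, your choice also sets how much cleaner the next sample may meet. Each rinse removes only a fraction of what came before, so a stronger starting solution tends to leave a stronger remnant. That matters whenever delicate material is then held in the same container.

Your bacteria will be held in the washed syringe and chambers while they are fixed and stained, and FlowClean contains both a protease and a detergent. A tenfold dilution sounds gentle, yet it can distort DAPI fingerprints, just as the neat product can. Surviving droplets are probably the reason. Since you are looking for small shifts, you could easily credit temperature with an effect of the wash.

Choose the hundredfold dilution. Going stronger brings no consistent gain in cell removal, and neat cleaner performs much like water. Add 5 mL of FlowClean to 495 mL of ultrapure water, and pump it through the ports, syringe, chambers, tubing and cytometer connection after every measurement. Both rinses should follow the same route.

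The evidence covers few species, so check each of yours against manual preparation and water-only washing, using pre-fixed cells. Also alternate each with water blanks for about ten pairs. Expect around 1–4% carryover rather than 0.1%, and be wary of calling a population persistent when it has fallen to a few percent of its previous reading.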